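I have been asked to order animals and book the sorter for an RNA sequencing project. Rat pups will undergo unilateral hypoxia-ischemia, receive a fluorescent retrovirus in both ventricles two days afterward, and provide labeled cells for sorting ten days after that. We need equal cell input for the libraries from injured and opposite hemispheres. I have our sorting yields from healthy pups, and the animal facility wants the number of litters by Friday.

Each sortable cell descends from one that was dividing when the virus arrived. Those founders are mostly progenitors, which this insult kills, so I expect a smaller harvest from injured tissue even while its rare stem cells expand. Ordering from healthy yields would leave me short. The evidence on the size of the gap is thin, so I will sort a pilot at our harvest age and calculate R, injured yield divided by contralateral yield. Each injured library needs about 1/R times as many hemispheres. If R is one half, I double the pups.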